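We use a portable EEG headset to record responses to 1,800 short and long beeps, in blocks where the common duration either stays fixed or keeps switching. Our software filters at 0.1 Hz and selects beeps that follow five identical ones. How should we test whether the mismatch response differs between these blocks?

Lower the required history to two identical beeps. In both block types, treat a duration change after two or more as a deviant and each run's third beep as a standard, then compare the deviant-minus-standard differences.

Demanding five discards roughly half the usable trials, or more. With slow drift remaining, you could see the mismatch clearly yet miss its smaller change between blocks. Specify two in advance, and compare its estimate and confidence interval with those from five, because the supporting evidence is limited to pitch changes.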